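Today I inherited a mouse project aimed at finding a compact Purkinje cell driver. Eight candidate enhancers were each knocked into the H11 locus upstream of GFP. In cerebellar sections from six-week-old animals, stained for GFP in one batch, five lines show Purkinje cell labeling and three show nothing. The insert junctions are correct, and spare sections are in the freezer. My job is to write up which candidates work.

Before I call three candidates inactive, I need to know that those mice have Purkinje cells to express GFP in. If the cells degenerated or changed identity, a functional enhancer could give the same empty image. Correct junctions, a common locus and five successful lines do not address that, and more GFP-only sections would not either.

1. I will stain the spare sections for GFP and endogenous calbindin, using primaries from different hosts and well-separated fluorophores. This is the step that matters most. I want several age-matched animals per line, ideally about ten, with a positive line processed alongside.

2. I will find the Purkinje layer by its position between the molecular and granular layers, since other neurons also make calbindin. I will image matched lobules through the section depth, score both channels in each animal, and take normal cell density and brightness from the controls.

3. GFP within calbindin-positive Purkinje cells will count as active. Normal calbindin without GFP will count as no detectable activity at six weeks. Absence of both will count as inconclusive.

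4. For double negatives, I will inspect calbindin elsewhere in the same brain, such as the hippocampus. If it is blank everywhere, I will restain. If the loss is local, I will follow up with PCP4, a nuclear stain, cerebellar morphology and an independently derived line. Calbindin loss alone would not prove that cells died or that the enhancer was responsible.

5. I will tabulate the three categories separately and divide active lines by all eight. Leaving out unresolved lines would flatter the result.

6. Each description will carry animal counts and say either "Calbindin-positive Purkinje cells lacked detectable GFP" or "Neither signal was detected, so cell loss is possible and activity is undetermined."

For now, my draft can only say that GFP was undetected and the cells were not checked.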